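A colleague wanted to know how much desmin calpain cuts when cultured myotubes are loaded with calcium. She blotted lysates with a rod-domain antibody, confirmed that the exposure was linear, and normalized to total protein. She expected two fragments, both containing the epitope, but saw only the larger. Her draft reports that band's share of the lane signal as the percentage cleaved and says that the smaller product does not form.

Neither conclusion follows yet. Even on a denaturing blot, fragments carrying the whole epitope can give very different signals per molecule. Linear exposure and loading normalization cannot correct this. The evidence is qualitative and comes from one protein, so she should check desmin directly.

The essential step is to digest purified desmin with tenfold steps of calpain and run each digest for both Coomassie staining and blotting, identifying the bands by mass spectrometry. An epitope-containing fragment that stains clearly but blots faintly exposes a blind spot.

Within both linear ranges, she should calculate each form's approximate response as r = W/(C/M), where W is blot intensity, C is stain intensity and M is sequence-calculated mass. Spiking digest into denatured lysate will show whether these factors hold there. Each experimental intensity I then gives a percentage of the tracked forms, 100 × (I/r)/Σ(I/r), a calculation she should verify on a separate stained digest.

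The missing band remains inconclusive unless a meaningful spike of that particular fragment is visible. If it barely registers, she needs another antibody.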